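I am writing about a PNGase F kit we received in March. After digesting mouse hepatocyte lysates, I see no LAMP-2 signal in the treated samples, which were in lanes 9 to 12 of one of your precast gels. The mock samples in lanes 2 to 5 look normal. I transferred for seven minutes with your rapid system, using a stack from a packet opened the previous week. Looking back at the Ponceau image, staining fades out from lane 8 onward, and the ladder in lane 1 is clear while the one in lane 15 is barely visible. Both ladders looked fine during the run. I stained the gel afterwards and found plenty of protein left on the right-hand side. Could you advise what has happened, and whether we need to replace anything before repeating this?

Your results show that the right side of the gel failed to transfer, most likely through poor contact or a partly dried stack. Nothing here suggests a fault with the PNGase F kit or gel.

Rerun your remaining digests with a freshly opened stack. Check that the electrodes are clean and flat, roll out bubbles and close the lid evenly. Load mock and treated samples side by side, and confirm even Ponceau staining before probing. Deglycosylated LAMP-2 should run around 40 to 50 kDa. Clone GL2A7 may not recognise this form, though results vary, so if you use it and only treated lanes stay blank, check with an antibody validated on deglycosylated LAMP-2.

If sample is scarce, first transfer a gel with ladder on both sides. Should the same side fade with a fresh stack, send us the images, stack lot number and instrument serial number, as the cassette or electrodes may need replacing.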